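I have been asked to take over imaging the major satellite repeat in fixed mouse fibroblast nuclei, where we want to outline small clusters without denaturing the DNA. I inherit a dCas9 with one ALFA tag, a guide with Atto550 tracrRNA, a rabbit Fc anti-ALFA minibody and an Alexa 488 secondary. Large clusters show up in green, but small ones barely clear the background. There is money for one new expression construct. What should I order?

When a minibody and a secondary antibody supply the fluorescence, signal per bound dCas9 grows nearly in step with ALFA copy number between three and twelve. Three adjacent copies are no brighter than one, perhaps because the antibodies crowd each other.

My instinct was to spare the protein by putting just three on each end, but that would give up about half the available brightness. I will order six on each end, followed by a C-terminal histidine tag, and hope for around five times our present signal. Five-residue glycine-serine linkers will separate the copies, although short spacers add no measurable brightness themselves. Twelve on each end would overshoot, giving weaker labelling and more background.

These expectations rest on a plant centromere repeat, so I need to check them in mouse. I will match the concentrations of both proteins and measure 25 to 50 nuclei apiece, subtracting nuclear background from the foci in each channel and dividing green by red. I will also look at absolute intensities, since a poorly binding protein can still give a handsome ratio.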